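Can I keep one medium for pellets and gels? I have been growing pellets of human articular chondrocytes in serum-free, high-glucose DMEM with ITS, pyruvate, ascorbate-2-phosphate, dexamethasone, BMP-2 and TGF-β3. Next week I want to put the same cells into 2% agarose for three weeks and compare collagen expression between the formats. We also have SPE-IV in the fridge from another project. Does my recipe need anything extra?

Your recipe can stay as it is. The move into agarose becomes a survival concern with human marrow mesenchymal stem cells expanded without serum. They can die there in an ITS medium that suited them as pellets, and keeping 5% SPE-IV in the induction medium protects them. You are embedding chondrocytes, which survive in agarose in this medium without that help. Leave the SPE-IV in the fridge, give both formats the same feed, and run your collagen comparison with your ordinary viability checks.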